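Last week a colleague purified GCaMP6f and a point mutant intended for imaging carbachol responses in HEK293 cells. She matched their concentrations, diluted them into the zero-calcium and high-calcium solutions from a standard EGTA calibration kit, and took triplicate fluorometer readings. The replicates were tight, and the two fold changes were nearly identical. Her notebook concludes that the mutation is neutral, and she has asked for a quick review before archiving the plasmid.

The readings are careful, but they establish a tie only in kit buffer, which usually omits magnesium. At millimolar levels, that ion can multiply a GCaMP's calcium-free signal several times while sparing its peak. A lone mutation can change this sensitivity considerably, so the proteins might perform very differently in cytosol. Before archiving anything, she should bring both solutions to 1 mM free Mg²⁺, correcting for EGTA binding and pH, and compare Fsaturated/Fcalcium-free again. The effect is documented for few variants, so parallel HEK293 imaging should confirm her verdict.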